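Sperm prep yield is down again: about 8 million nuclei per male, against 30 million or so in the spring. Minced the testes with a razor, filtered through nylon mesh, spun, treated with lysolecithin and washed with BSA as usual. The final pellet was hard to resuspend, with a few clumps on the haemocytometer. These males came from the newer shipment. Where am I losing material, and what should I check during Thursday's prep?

My first suspect is smaller or less mature testes in the new males, followed by losses to clumping. On Thursday, weigh the testes and count sperm after mincing, filtering, spinning and the final wash, ideally alongside an older male.

If the first count is low, use larger males or prime with about 50 units of hCG several days ahead. If filtering loses them, mince the retained tissue again and rinse the mesh. If sperm remain in the supernatant, respin it harder.

A late drop with a sticky pellet suggests damaged or overpacked nuclei. Scale the lysolecithin to the sperm count, check with Hoechst after five minutes, and quench with cold 3% BSA once about 95% stain. Spin gently, resuspend with a cut tip, and keep every supernatant until you've counted.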